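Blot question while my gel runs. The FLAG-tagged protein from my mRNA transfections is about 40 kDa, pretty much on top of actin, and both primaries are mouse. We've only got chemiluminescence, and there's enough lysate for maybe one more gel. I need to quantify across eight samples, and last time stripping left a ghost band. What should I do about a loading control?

Use total protein staining on the membrane from the gel you're running now. It avoids stripping, costs no lysate, and is generally more linear than actin.

- After transfer and before blocking, rinse in water and stain with 0.1% Ponceau S in 5% acetic acid for about 5 minutes.
- Rinse briefly in water until the background clears, then image it flat and damp using your imager's white light mode or a scanner. Save an unsaturated TIFF.
- Wash out the stain with TBST, block, and probe for FLAG as usual.
- Take several exposures and use one with no saturated bands.
- Divide each background-subtracted FLAG band by its lane's background-subtracted Ponceau signal, using the same box width and molecular weight range throughout.

Ponceau works well with roughly 10 to 30 µg per lane, on nitrocellulose or PVDF, provided you rewet PVDF in methanol if it dries. If your gel happens to be stain-free, activate it before transfer and use that signal instead, as it's more sensitive.

If you also want an antibody control, cut the membrane at about 70 kDa and probe the top for vinculin (about 120 kDa) or HSP90 (about 90 kDa). With separate pieces, mouse primaries are no problem. Mark the cut while the Ponceau is visible, and image the pieces separately if their brightness differs. GAPDH and tubulin run too close to 40 kDa for a comfortable cut.

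If the Ponceau is too faint and you have no suitable antibody, stain the membrane with Coomassie (PVDF only) or amido black after you've finished FLAG detection. Blocking protein raises the background, so treat that as a rescue. I'd avoid reprobing for actin, because residual FLAG signal would add directly to your control.

Keep the remaining lysate for a repeat. If you need it, put all eight samples on one gel, and use any spare lanes for twofold dilutions of the strongest to check linearity.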